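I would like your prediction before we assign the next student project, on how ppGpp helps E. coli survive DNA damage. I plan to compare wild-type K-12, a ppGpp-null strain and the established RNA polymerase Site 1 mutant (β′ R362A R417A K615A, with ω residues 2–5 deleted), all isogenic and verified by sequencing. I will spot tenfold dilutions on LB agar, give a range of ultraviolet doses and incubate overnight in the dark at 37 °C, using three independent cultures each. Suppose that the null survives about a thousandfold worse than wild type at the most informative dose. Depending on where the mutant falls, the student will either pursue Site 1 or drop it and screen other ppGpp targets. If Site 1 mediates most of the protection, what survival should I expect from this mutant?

My first thought is that the mutant should approach the null, perhaps a hundredfold to a thousandfold below wild type. But that requires these substitutions to abolish whatever Site 1 does after ultraviolet damage, so I need to ask what they are known to abolish.

This allele was defined by loss of ppGpp binding and responsiveness in the setting of transcription initiation. Protection from ultraviolet plausibly involves elongating polymerase, which stalls at lesions, backtracks and recruits repair. That enzyme has released sigma and adopts different conformations, and Site 1 lies at a junction between mobile modules. ppGpp might therefore occupy the same region through partly different contacts, leaving a mutant that is unresponsive at promoters but still protected during elongation.

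Can I dismiss that? Removing three basic side chains and the start of ω is a substantial change, which could well cripple binding in every state. But nothing stated establishes this, and sequencing confirms only the genotype.

Other explanations trouble me less. Dark incubation excludes photoreactivation, isogenic strains remove background differences, and normalizing to unirradiated spots handles plating efficiency. Tenfold dilutions easily resolve a thousandfold gap. Compensation through Site 2 is conceivable, although extensive compensation would weaken the premise that Site 1 supplies most of the protection.

The outcomes are therefore unequal in value. A sensitive mutant would support Site 1, whereas a resistant one could mean either that the site is dispensable or that this allele spares its repair function.

I would expect near-null survival only if the allele also disables the elongation response. Survival close to wild type remains a serious possibility even if your hypothesis is right. I am confident of that ambiguity, though unsure which outcome you will get. Run the comparison, but do not let the student drop Site 1 without first showing that purified mutant elongation complexes have lost a ppGpp response seen in wild type.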